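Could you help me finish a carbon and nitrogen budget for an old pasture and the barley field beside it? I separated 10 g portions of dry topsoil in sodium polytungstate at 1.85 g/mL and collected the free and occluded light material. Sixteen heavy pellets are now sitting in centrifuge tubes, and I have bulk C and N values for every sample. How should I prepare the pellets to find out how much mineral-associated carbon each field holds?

Dry the pellets without washing them. Rinsing sodium-saturated soil releases organic matter into water you then discard, and three washes can cost roughly a tenth of total soil carbon, possibly more in the richer field.

Aspirate the liquid, dry at about 50 °C to constant mass, weigh with the salt, and grind everything. Mineral-associated C in g/kg soil is measured C in g/kg × salt-inclusive mass / 10 g, so the salt dilution cancels. Treat N likewise. Because polytungstate remains, analyse the powder to confirm that it contains negligible C and N.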